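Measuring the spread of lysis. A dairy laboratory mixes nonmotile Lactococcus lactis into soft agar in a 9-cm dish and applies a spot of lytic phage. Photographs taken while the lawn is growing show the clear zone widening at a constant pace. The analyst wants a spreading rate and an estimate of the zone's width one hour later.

A linear fit is suitable. Steady widening can be deceptive when phage interrupts a chemotactic front, since surviving cells swim toward leftover attractant and may seal the gap farther out. These hosts are nonmotile and already distributed throughout the agar, so there are no migrating flanks to turn inward.

Plot zone diameter against time and halve the slope to obtain the radial speed c. Predict the later diameter as d + 2cΔt, where d is the current diameter and Δt is one hour. The estimate applies while the lawn remains actively growing.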